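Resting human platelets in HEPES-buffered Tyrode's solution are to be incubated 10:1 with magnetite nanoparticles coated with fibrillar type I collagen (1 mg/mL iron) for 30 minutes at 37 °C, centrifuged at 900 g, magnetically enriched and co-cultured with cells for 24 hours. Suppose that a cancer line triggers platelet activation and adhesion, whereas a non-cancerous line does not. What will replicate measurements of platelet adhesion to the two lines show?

The comparison depends on the platelets still being at rest when they meet the cells, so it matters whether labelling activates them. With a passivating coat such as albumin, that would be a modest concern. Fibrillar type I collagen, however, is a strong platelet agonist, which clusters GPVI and binds integrin α2β1. A few micrograms per millilitre normally activates platelets within minutes. Here the particles supply roughly 0.1 mg/mL iron after dilution, so even a coating of a few percent by mass reaches that range, and exposure lasts 30 minutes at 37 °C.

The platelets will therefore change shape, activate αIIbβ3, expose P-selectin and release their granules. Secreted ADP and thromboxane will recruit their neighbours, centrifugation will pack them into clumps, and magnetic enrichment will select those bound to the most collagen.

Both cultures will thus receive activated, partly spent aggregates. These can settle and stick to either cell layer or to exposed substrate, without any trigger from the cells. The cancer line might still retain somewhat more, but that would reflect capture of already activated platelets. Testing its ability to activate them requires an albumin coat or a fluorescent label, with low P-selectin and a preserved agonist response confirmed after labelling.

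The replicates will most likely show patchy, variable deposits of platelet clumps on both lines, with the expected contrast between cancerous and non-cancerous cells reduced or lost.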